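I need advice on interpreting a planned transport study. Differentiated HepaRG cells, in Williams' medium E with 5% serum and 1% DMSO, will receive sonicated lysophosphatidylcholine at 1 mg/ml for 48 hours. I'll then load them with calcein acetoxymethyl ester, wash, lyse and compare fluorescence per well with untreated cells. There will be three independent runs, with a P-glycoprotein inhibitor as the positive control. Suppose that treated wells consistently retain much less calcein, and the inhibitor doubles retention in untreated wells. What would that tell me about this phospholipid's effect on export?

Calcein retention reports export only if the wells contain similar numbers of intact cells with working esterases, and your dose makes that very unlikely. Lysophosphatidylcholine is a detergent, and 1 mg/ml is about 2 mM, whereas tens to a few hundred micromolar commonly damage cells. Albumin binds it, but 5% serum supplies only roughly 20 to 30 µM albumin, with a few binding sites per molecule. Sonication does not remove its detergent action.

Over 48 hours, I would expect extensive permeabilisation and detachment. Missing cells make no calcein and leaky cells lose it, so fluorescence will fall reproducibly whatever the transporters do. The inhibitor control shows only that the assay works in untreated cells.

Run a dose series from about 10 µM, checking LDH release and cell number. At nontoxic doses, compare retention with and without inhibitor in both groups, since increased export should give a larger fold rescue in treated cells.

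As planned, the result would most likely reflect membrane damage and cell loss, and would tell you nothing reliable about export.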